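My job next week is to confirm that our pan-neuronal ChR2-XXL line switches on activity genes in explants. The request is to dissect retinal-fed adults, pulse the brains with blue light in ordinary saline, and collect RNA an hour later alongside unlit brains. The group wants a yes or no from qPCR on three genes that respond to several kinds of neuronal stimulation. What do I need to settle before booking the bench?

I'll collect at one hour, as requested. I would allow 90 minutes if I were depolarizing these brains with high potassium, where an hour gives only about a doubling of hr38 and sr amid mostly stress genes. Here light drives the firing, and 60 minutes is enough for it to raise shared activity genes in explants. I'll dissect under dim red light, handle lit and unlit pools side by side, and calculate reference-normalized fold changes. If the genes rise in the lit pools, I'll tell the group yes.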